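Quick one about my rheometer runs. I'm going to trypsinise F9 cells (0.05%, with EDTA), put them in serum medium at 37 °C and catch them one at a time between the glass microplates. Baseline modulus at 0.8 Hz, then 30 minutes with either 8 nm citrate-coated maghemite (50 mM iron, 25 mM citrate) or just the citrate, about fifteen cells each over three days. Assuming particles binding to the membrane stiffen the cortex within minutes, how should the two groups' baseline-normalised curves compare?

Each cell is divided by its own baseline, so both curves start at 1. Both groups then get the same time between the plates and the same 25 mM citrate. That much citrate binds calcium and magnesium and raises the osmolarity, so the control may drift, but those effects are shared, and the gap between the curves reports what the particles add.

Might freshly detached cells take up a different amount from an attached culture? They might, but the mechanism you're assuming needs only binding to the membrane. A cell between the plates still has plenty of exposed surface, and 50 mM iron provides a huge excess of particles. Trypsin would have to nearly abolish binding to remove the effect, which is unlikely because citrate-coated particles adsorb largely nonspecifically. A modest difference in loading could alter the size of the gap, but wouldn't reverse it.

Plot the mean normalised modulus with confidence intervals for each group, treating cells as the replicates and accounting for day. How clearly fifteen cells per group resolve the difference will depend on the size of the stiffening.

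On your assumption, the maghemite curve should climb above the citrate-only curve within the first few minutes and stay above it over the half hour, probably levelling off as surface binding saturates, while the control shows only the shared drift.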